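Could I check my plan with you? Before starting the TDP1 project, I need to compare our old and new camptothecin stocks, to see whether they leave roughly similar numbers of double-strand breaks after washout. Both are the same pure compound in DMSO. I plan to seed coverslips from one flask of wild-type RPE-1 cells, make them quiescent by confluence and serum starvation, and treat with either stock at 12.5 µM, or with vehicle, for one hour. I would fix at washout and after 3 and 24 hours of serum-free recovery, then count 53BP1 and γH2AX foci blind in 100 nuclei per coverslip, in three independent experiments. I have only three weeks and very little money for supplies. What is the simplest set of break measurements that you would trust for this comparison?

We need only a rough comparison, so let's ask whether foci could make different stocks look alike, or matching stocks look different.

Replication would be the main source of confusion, because camptothecin floods S-phase nuclei with γH2AX. Confluence and starvation arrest RPE-1 cells well, however, and serum-free recovery keeps them arrested. We should mostly see discrete, transcription-associated foci. Although γH2AX alone is not specific for double-strand breaks, we have 53BP1 alongside it.

Could the stocks alter focus formation independently of breakage? With different drugs, that might justify a physical assay such as a neutral comet. Here we have the same pure compound in the same solvent, so the relationship between breaks and foci should be shared. A comet assay would cost time and supplies, and would probably be less sensitive at these break numbers.

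Will we count enough? Assuming five foci per nucleus, 100 nuclei give 500 foci, with a counting error of √500/500, or about 4.5%. Even one focus per nucleus gives √100/100, or 10%. Real scatter will be larger, but three paired experiments should reveal a twofold difference in either case.

The response might also be near its plateau at 12.5 µM, concealing some loss of potency. That would matter if we were measuring stock concentration, but we are asking whether the stocks leave similar damage at this working dose. Washout captures the initial damage, 3 and 24 hours capture its disappearance, and vehicle gives us the background.

Let's run your plan as written, with blind 53BP1 and γH2AX counts as the only break measurements. We should expect similar counts from both stocks, falling by 3 hours and approaching vehicle by 24, unless the old stock has deteriorated substantially. We can be quite confident that this is enough to judge rough similarity.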